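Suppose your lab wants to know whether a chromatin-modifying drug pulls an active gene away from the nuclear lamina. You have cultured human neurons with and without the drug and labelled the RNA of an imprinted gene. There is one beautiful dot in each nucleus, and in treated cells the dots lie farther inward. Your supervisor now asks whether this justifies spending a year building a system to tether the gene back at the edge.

Before you spend that year, ask what your probe bound. It bound RNA, and RNA can pile up in a single dot well away from either copy of its gene. The drug might have changed where the transcript collects while the gene stayed put. Displaced dots can even be the majority, although the evidence for that is narrow, so you have to check your own transcript in your own cells.

Here is how. In both treated and untreated neurons, detect the RNA with a biotinylated probe and tyramide, which leaves a deposit that survives denaturation. Then denature and probe the gene's DNA in a second colour. Take stacks, keep nuclei showing both alleles, and measure in three dimensions from the dot to the nearest allele. Does it fall within a cutoff suited to your resolution, say a micrometre?

If it consistently does, compare the lamina distances of the tagged DNA signals, and base your tethering decision on those. If it often does not, you need another allele tag. So far, you have shown only that the RNA's position differs.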